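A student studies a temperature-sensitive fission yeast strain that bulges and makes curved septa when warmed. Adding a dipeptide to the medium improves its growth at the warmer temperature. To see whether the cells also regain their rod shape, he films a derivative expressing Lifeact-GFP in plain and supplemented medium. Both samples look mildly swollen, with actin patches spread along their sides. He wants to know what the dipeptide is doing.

**1. Can he conclude that the dipeptide leaves shape alone?**

He cannot yet. The mild swelling may already reflect partial correction by Lifeact, leaving little for the dipeptide to improve. Mislocalized patches can persist despite such correction. The evidence comes from a single mutant, so he must check his own.

**2. Which comparison matters most?**

He needs calcofluor images of wild type and mutant, with and without Lifeact, in both media, alongside matching growth measurements. He should score septal width and curvature separately. Within each biological replicate, he calculates (untreated − treated width) in untagged cells minus the same difference in tagged cells. A confidence interval above zero supports masking. Any reporter effect on baseline or response means switching to untagged cells and phalloidin.

**3. How can he tell whether the dipeptide is simply food?**

He can delete a peptidase that cleaves it and test growth across twofold dilutions. A rising dose requirement implicates the products, whereas stronger rescue implicates the intact dipeptide. An unchanged curve is ambiguous. Reimaging treated and untreated double mutants may uncover an effect that breakdown concealed.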